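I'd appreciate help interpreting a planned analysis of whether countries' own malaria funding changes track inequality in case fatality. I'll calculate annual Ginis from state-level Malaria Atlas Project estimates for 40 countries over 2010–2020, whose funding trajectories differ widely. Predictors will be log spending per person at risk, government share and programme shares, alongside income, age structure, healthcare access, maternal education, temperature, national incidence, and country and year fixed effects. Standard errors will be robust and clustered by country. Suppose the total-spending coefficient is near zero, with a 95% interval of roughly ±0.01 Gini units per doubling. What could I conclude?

The obvious reading is that changes in a country's malaria spending have little association with changes in its inequality in estimated case fatality. A doubling would correspond to no more than about 0.01 Gini units in either direction, given your covariates.

Could the year effects be hiding a relationship? They remove whatever moves in common across countries, so if funding had risen in step everywhere, little variation would remain to estimate the coefficient. Your trajectories differ widely, though, and a shortage of variation would reveal itself as a wide interval. The year effects also keep shared developments, such as improvements in treatment, from being credited to national spending. Keep them in.

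The straightforward reading holds. You can report that, within these 40 countries over 2010–2020, total spending did not detectably track inequality in the Atlas estimates, and that associations beyond roughly ±0.01 per doubling are incompatible with your model and data. Give your typical Gini alongside for scale. This concerns how evenly fatality is distributed, so it is fully compatible with spending lowering fatality overall.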